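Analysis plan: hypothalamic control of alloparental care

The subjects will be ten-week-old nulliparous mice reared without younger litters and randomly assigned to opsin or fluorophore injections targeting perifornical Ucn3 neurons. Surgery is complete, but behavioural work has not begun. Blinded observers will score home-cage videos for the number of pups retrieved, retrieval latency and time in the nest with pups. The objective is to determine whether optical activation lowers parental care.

Both groups will remain pup-naive until three identical five-minute tests on consecutive days, with light ON, OFF and ON. We will omit baselines, screening and counterbalancing, because a single unstimulated first encounter can establish parenting that resists later activation and biases the estimate towards zero. This precaution rests on limited evidence, which a pilot of both orders could check. The primary test will be the group-by-session interaction, with non-retrievers' latencies censored. We predict that controls will improve while opsin females decline in the second ON session. A null first session will not stop testing.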